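A bat can leave its roost on a chilly evening with its skin still cold. Ecologists who take that reading as its normal warmth set their torpor threshold too low and overlook real torpor. Whenever a result is defined against a reference, whatever displaces the reference also displaces the result.

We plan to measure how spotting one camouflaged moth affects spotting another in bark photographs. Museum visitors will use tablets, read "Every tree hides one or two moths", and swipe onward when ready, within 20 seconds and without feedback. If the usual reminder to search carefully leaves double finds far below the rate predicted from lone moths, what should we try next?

Before pressing visitors harder, consider whether the reference has been displaced, since that alone can sustain a gap. Lone-moth detection is the counterpart of the departure reading, though probably pushed upward. Visitors certain of one moth have reason to persist until they see it, and we might misread their diligence as carelessness about the second.

In letter searches without feedback, such a guarantee lifts single-target accuracy alone and inflates the deficit. Check for this with moths by randomly giving half the visitors "A tree may hide zero, one or two moths", allowing swipes without taps. If the guarantee is responsible, their lone-moth accuracy should fall while double finds hold steady. In that case, keep the wording that allows zero.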